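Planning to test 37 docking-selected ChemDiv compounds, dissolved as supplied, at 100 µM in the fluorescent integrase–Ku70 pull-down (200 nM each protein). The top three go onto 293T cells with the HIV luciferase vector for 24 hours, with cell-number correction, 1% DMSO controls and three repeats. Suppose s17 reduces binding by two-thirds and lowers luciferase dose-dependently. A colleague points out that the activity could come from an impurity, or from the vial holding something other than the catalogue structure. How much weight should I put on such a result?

Let's put the amounts side by side. We have 100 µM compound against 200 nM of each protein, a 500-fold excess. A 1% impurity would be present at about 1 µM, and disabling two-thirds of one partner takes only about 130 nM. There is therefore enough material for an impurity to do the job, but it would need roughly micromolar or better affinity, or some reactivity, while the main component need only bind at tens of micromolar. Most synthetic leftovers will not be that potent. Residual metals or electrophiles are the plausible exceptions.

Now we carry that impurity into cells. Serum protein and medium components offer far more binding capacity than a micromolar metal could fill, and cells hold millimolar glutathione against electrophiles. A trace contaminant would have to survive those sinks, or the sample would need a second, unrelated activity. Either is possible, but the cell result makes this explanation somewhat less attractive.

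What about the wrong structure? Commercial screening compounds are generally supplied at around 90% purity or better with an identity check, and outright misassignment is probably, as a rough estimate, a few percent or less. Picking the best three of 37 enriches for troublesome samples, but we have no specific warning here, such as disagreement between batches. A wrong label would also leave the activity real while changing which molecule gets the credit.

We should treat s17 as a worthwhile preliminary hit, with the catalogue compound the likeliest source of its activity. Your colleague's point warrants routine confirmation and need not hold up the screen. Before making analogues or publishing the structure as an inhibitor, we should check LC-MS and NMR and repeat both titrations with repurified or resynthesised material. Matching potency would largely settle the chemical question, although showing that the luciferase fall results from disrupting integrase–Ku70 binding would remain a separate task.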